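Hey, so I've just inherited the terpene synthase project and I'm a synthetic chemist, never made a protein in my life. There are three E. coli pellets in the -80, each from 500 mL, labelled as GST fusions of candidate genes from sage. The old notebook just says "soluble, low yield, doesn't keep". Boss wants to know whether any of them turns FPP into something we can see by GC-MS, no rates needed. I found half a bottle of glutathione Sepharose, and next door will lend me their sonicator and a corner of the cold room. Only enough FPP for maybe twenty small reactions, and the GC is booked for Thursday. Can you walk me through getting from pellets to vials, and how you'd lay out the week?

Go from pellet to reaction in one day and leave the protein on the beads, like a supported catalyst. That suits something scarce that doesn't keep. Eluting it is unnecessary for a yes or no answer and may cost a fragile enzyme its activity, as may storing the beads overnight. Make buffers Monday, check equipment and wash the resin Tuesday, prep Wednesday, and extract Thursday morning.

Lysis buffer is 50 mM Tris pH 7.5, 150 mM NaCl and 10% glycerol. Assay buffer is 25 mM HEPES pH 7.3, 10 mM MgCl2 (essential) and 10% glycerol. Add 5 mM DTT to both on the day.

On Wednesday, keep everything cold. Resuspend each pellet in 20 mL lysis buffer with 1 mM PMSF. Sonicate on ice, 10 seconds on and 20 off, for three minutes of pulsing, avoiding foam, which denatures protein. Spin at 15,000 g for 25 minutes and rock each supernatant with 200 µL settled resin for 90 minutes. Collect the beads at 500 g, then wash three times with 10 mL lysis buffer and once with assay buffer. Save some lysate and beads for a neighbour to run on a gel, expecting roughly 90 kDa.

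In glass vials with PTFE-lined caps, combine half of each batch with 500 µL assay buffer and 50 µM FPP. Boil the other halves and set them up identically as controls. Also run 100 µL of each cleared lysate, in case the old resin binds poorly, and one buffer blank. That's ten reactions, leaving ten spare. Overlay with 500 µL hexane to trap volatiles, and leave at 30°C for two hours, then room temperature overnight.

On Thursday, vortex, separate and dry the hexane, concentrating gently if needed but never to dryness. Inject 1 µL splitless on a DB-5 type column, running 50 to 280°C. Look for m/z 204, 161 and 93, plus 222 for alcohols. A hit is a peak absent from the controls, though farnesol alone usually means phosphatase activity. This uses up your pellets, so find the plasmids or glycerol stocks before thawing.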